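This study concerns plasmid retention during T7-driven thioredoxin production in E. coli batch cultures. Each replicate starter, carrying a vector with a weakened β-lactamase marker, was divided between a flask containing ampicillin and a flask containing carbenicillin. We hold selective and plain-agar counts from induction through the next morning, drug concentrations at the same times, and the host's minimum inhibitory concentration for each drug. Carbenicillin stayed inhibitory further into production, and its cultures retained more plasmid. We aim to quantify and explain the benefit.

Retention reflects both how long a drug suppresses plasmid-free cells and how costly the plasmid is to its carriers. These become entangled when constructs differ in β-lactamase expression, since one edit changes drug lifetime and marker burden together. Such comparisons require antibiotic-free cultures. Here each pair of flasks shares a starter and a construct, so there is no marker difference. Without antibiotic the two arms would be identical, and we will proceed with the ordinary paired comparison.

For every sample, we will calculate retention as the dilution-corrected selective count divided by the plain-agar count. We will subtract ampicillin retention from carbenicillin retention within each starter, then report the mean difference and its confidence interval at each time. Overnight values will be shown separately, since both arms may eventually be overrun.

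We will plot these differences alongside the measured periods during which each drug exceeded its minimum inhibitory concentration. An advantage that develops after ampicillin ceases to inhibit will be attributed to longer selection by carbenicillin. Our conclusions will cover retention only.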